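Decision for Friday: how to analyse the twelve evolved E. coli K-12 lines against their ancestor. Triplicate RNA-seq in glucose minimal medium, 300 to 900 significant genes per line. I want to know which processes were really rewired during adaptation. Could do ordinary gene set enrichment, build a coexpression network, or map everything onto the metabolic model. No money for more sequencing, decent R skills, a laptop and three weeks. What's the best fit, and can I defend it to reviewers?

Use gene set enrichment, organised around parallel change across the twelve lines. Assuming they evolved independently, recurrence is your best evidence of adaptation and your strongest defence to reviewers.

In week one, fit a single DESeq2 model, including batch if needed, and contrast each line with the ancestor. Run fgsea on the Wald statistics with KEGG or EcoCyc pathways and RegulonDB regulons, using set sizes of about 10 to 500 and an FDR of 0.05. Fix your recurrence criterion beforehand, say the same direction in six lines, and show all scores in one heatmap.

In week two, project the data onto the published E. coli iModulons, which helps identify the regulators involved and runs easily on a laptop. Habitually variable genes can bury constrained pathways, so also estimate each gene's plasticity (its mean-adjusted standard deviation of log expression) from the iModulon compendium. For each line's significant genes, fit log10 of absolute log2 fold change against log10 plasticity by LOESS, up and down separately. Rerun fgsea on sign × (10^residual + 10^(mean fitted value)) and compare with the same genes' unadjusted fold changes. This may not beat Wald ranking, so report both and confirm new hits independently. Keep week three for threshold checks and writing.

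I'd skip the network because 39 samples represent only thirteen genotypes, so modules would often reflect individual lines. The metabolic model becomes worthwhile with measured uptake and secretion rates, since transcripts alone predict flux poorly.

Expect two objections. Every contrast shares the same ancestor samples, so check those three closely, as any oddity will look like parallel evolution. Faster growth also raises ribosomal expression and lowers stress gene expression by itself. Measure growth rates in the same medium, and reserve "rewired" for changes that growth does not readily explain, ideally backed by any known mutations.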